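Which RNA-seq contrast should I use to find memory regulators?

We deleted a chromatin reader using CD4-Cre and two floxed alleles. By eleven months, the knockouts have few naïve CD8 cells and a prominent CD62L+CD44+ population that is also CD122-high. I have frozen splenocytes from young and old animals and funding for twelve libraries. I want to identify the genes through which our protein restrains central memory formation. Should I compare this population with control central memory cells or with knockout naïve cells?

Best answer: Genotype that population before paying for either contrast. CD4-Cre misses under 1% of thymocytes, but if mutants dwindle, those few can multiply into the empty space and turn CD44-high, with CD122 too. Your libraries could end up comparing two sets of cells that both carry the gene.

From each age, sort naïve, CD62L+CD44+, and CD62L−CD44+ cells, taking CD4 as well as CD8. Run genomic PCR that separates floxed from deleted alleles. Good deletion in thymus or naïve cells cannot vouch for another subset.

Where you get both bands, do qPCR for the floxed exon, normalize to an unaffected locus and to Cre-negative floxed cells, and calculate r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells carrying an intact copy lies between r and min(2r, 1).

If the population retains the gene, your finding is mutant cell loss with outgrowth of undeleted cells, and sequencing it won't reveal a mutant memory program. Spend the libraries on young naïve cells with confirmed deletion and matched controls. If it is fully deleted, compare it with the same subset from age-matched controls.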